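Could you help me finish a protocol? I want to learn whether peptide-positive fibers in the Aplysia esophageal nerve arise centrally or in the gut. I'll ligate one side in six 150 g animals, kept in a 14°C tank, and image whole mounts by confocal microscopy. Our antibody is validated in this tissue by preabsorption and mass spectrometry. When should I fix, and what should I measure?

Most people would question the antibody first, but your validation covers that. My concern is that each animal gives you one look at a change whose speed you don't know. Time that look by the fastest process available, and a sluggish response becomes indistinguishable from none. Microbiologists meet this with sulfonamide-resistant E. coli, which need about a week to form colonies under the drug and are missed at the two days that suit other antibiotics.

Your tempting shortcut is fast axonal transport, which predicts a pileup overnight. Fix then and you'll probably see two matching nerves, blame your knots, and have spent six animals without an answer.

Fix at 72 hours, with both nerves attached to the ganglion. At your temperature, expect no change on day one and an unreliable one on day two. Measure staining along each segment against the untied nerve, looking for loss, which probably reflects degeneration of severed axons. Fading on the ganglion side means mostly peripheral cell bodies, even if the gut side never brightens. This timing rests on one peptide, so keep two of your animals until day five.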